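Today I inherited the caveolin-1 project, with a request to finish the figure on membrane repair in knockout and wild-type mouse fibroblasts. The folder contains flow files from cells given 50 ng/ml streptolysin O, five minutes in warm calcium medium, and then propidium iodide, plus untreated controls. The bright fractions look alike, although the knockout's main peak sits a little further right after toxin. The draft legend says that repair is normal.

That displaced main peak catches my attention. Those cells may still be admitting dye, yet a valley gate would call them healed. I'll check the knockout's untreated baseline, then draw each line's cutoff at the top edge of its untreated negative peak and score everything higher as incompletely resealed.

Such forgiving conditions could also let a slow mutant catch up, so I'll rerun at 50, 100, 200 and 300 ng/ml with one minute of repair, keeping the cutoffs unchanged across doses. Not every lab sees this pattern, so I'll image attached cells before rewriting the legend.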